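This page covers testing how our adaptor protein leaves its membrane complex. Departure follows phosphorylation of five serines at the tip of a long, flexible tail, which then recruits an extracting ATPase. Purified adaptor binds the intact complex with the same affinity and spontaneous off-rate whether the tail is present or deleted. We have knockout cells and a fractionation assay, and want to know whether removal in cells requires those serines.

1. **Check whether the cluster helps the adaptor bind.** When it does, replacing every serine can let a protein slip off unphosphorylated, so partial mutants are needed from the outset. Our adaptor binds equally well without its whole tail, so these substitutions have no grip to loosen.
2. **Change all five serines to alanine.** The standard design is appropriate, and it prevents redundant sites from covering for one another.
3. **Express the mutant and wild type at native levels in knockout cells.** Excess adaptor would inflate the soluble pool.
4. **Measure the bound fraction over time after activating the kinase.** Persistent binding by the mutant indicates that efficient removal needs the serines.
5. **Confirm loss of phosphorylation and test ATPase recruitment.** This connects retention to the proposed mechanism. A five-glutamate version may add support, although it may imitate phosphate poorly.
6. **Make smaller mutants afterwards if there is a defect to map.** Their purpose here is to identify which sites matter, so they can wait.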